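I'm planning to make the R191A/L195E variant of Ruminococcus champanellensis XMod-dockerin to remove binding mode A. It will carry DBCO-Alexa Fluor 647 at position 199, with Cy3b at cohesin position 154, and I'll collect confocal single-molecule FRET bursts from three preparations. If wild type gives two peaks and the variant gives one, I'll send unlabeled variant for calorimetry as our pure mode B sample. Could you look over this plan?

That sample needs a different test before you call it pure. With your dyes, R191A/L195E has no mode A peak, yet roughly two thirds of its complexes bind in mode A when pulled without dye. The dockerin acceptor label works against that orientation, despite its terminal position. Wild type keeps both peaks, so your control won't warn you.

1. Prepare the variant with and without label, plus unlabeled wild type.
2. Tether the partners site-specifically for atomic force microscopy, each with a ddFLN4 marker domain.
3. Pull at 400 nm/s in your calorimetry buffer, with a contact time as near your intended binding time as is practical. Brief contacts may sample a different population from the one in solution.
4. Keep traces in which both markers unfold. Score high-force ruptures, and low-force ruptures that follow XMod unfolding, as mode A.

Comparing the two variant samples on one instrument isolates the label's effect. Unless mode A is absent from the unlabeled variant and visible in wild type, drop the "pure mode B" description from the calorimetry.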